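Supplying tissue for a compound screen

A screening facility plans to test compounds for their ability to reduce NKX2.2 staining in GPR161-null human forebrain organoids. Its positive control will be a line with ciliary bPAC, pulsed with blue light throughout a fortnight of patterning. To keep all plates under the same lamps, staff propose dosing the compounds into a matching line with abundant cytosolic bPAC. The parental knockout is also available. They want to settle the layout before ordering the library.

Long-lasting cAMP elevation suppresses ventral fate in this mutant even when the cyclase sits outside the cilium. The lit cytosolic line would probably start with little NKX2.2 left to lose, making effective compounds look inactive. Dose the illuminated parental knockout instead, with vehicle-treated parental wells as the baseline. Regard cytosolic bPAC as another dorsalising treatment unless it has been shown to spare ventral fate at that expression, light dose and duration. Because supporting data are few, measure the gap between baseline and positive control on a pilot plate first.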